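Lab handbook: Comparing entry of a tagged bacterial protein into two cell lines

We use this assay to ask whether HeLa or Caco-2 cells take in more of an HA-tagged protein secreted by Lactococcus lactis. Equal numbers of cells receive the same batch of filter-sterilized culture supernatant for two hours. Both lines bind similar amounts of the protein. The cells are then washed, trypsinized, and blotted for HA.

1. Check whether intact bacteria contact the cells. When they do, lines can engulf very different numbers despite equal binding, and protein from those bacteria survives trypsin. Internal and external bacteria then need separate counts. Filtered supernatant contains no bacteria to engulf, so proceed as usual.
2. Trypsinize both lines identically, because leftover surface protein would inflate the band.
3. Load equal cell equivalents and avoid saturation, so that intensities are comparable.
4. Read the stronger band as more protein accumulated inside the cells, since engulfed bacteria cannot contribute.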